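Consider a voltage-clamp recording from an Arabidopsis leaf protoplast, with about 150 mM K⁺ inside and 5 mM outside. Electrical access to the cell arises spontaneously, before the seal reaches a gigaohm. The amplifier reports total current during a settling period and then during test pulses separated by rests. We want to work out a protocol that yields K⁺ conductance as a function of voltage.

Such recordings depend on the cell surviving long waits, and negative holding often drives inward current upward until it is lost. Brief negative pulses are tolerated, so negative voltages belong in the pulses alone. Hence, command 0 mV before contact, while the current declines and steadies (usually within ten minutes), and for 20–30 seconds between sweeps, although K⁺ channels remain open. Holding near K⁺ equilibrium would minimize K⁺ current without protecting the cell. The premise is one laboratory's experience, with no established mechanism, so check drift and survival in your preparation.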